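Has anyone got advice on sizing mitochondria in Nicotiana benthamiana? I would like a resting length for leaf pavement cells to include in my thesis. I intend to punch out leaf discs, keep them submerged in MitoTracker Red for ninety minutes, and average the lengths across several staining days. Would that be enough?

Stained lengths describe tissue after its preparation, and any shift from that preparation recurs on every staining day. In cut Arabidopsis leaves, a two-hour MitoTracker Red soak gives longer mitochondria than unstained reporter leaves show. Your species and timing need their own check. Express a mitochondrial reporter, then mount and image unsoaked, unstained tissue in under four minutes. Compare that blind with matched stained discs and discs soaked without dye. Unless the stained and fresh lengths agree closely enough to exclude an important difference, put the fresh value in your thesis.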